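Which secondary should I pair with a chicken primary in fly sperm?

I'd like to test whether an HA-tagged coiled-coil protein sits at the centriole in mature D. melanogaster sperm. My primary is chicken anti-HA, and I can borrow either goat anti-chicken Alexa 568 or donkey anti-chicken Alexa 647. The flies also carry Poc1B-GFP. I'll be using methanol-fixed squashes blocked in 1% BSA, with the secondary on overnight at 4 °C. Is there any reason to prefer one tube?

I wouldn't make either your default. Both are mammalian IgG, and most fluorescent goat and donkey IgGs stain the base of the mature sperm nucleus under your conditions even when the primary is left out. You could get a beautiful dot that has nothing to do with HA. It would even partly overlap your Poc1B-GFP.

Secondaries made of chicken IgY or alpaca VHH avoid this. Read the catalog carefully, though, because "anti-chicken" only tells you what a reagent recognizes. Goat anti-chicken is still goat IgG.

Here is what I would do.

1. Get an alpaca VHH conjugate that recognizes your primary. If you can't source one for chicken, use a rabbit or mouse anti-HA with a matching VHH or IgY secondary. A mammalian primary is allowed.

2. Make two extra squashes containing mature sperm. Incubate one with just the secondary and leave all antibodies off the other, keeping the remaining treatment the same.

3. Image the pair at the same laser power and gain. If the nuclear base lights up only in the secondary squash, you are seeing the artifact. You can test the borrowed tubes this way too.

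4. Make that judgment on mature sperm, however tempting the big spermatocyte centrioles are. Those and early spermatid centrioles can be blank while mature sperm are labeled.

5. Validate the anti-HA separately, for instance against matched nonimmune immunoglobulin. Passing step 3 says nothing about the primary.

You may hear that a particular donkey Alexa 647 conjugate is clean. An occasional one is, but others carrying the same dye label the region, so going far-red is no fix. The binding might reflect something many mammalian IgGs share, or it might depend on the preparation, such as dye load or aggregation. You don't need to settle that to proceed, so order a VHH or IgY secondary and build the stain around it.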